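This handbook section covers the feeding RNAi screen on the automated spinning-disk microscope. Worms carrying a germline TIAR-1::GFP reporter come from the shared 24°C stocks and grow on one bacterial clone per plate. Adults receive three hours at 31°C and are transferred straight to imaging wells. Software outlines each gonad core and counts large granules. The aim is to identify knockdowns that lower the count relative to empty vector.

Grow all screening animals at 20°C from hatching.

1. Start from eggs, because rearing at 24°C nearly erases large core granules and brief cooling may not restore them.
2. Verify fluorescence at 20°C, and substitute a knock-in if needed, because transgenes can silence.
3. Require large core granules in most heated empty-vector animals, because oocyte foci and hsp-16.2 induction persist even when cores cannot respond.
4. Pilot both rearing temperatures on empty vector, because evidence for the effect is limited and your feeding conditions may differ.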